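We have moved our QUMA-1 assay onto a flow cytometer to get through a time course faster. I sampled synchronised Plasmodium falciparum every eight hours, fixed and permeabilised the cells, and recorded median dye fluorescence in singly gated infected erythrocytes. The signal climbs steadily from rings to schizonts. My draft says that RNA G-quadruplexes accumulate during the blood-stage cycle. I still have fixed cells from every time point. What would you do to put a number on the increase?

Split each remaining sample and digest it with DNase and RNase separately before you quantify anything. QUMA-1 is selective for RNA in human cells, but in these fixed parasites DNA seems to account for a good deal of the fluorescence, with only part depending on RNA. A cytometer pools both into one pulse. Since parasites replicate their DNA on the way to becoming schizonts, your curve could rise without any gain in RNA quadruplexes.

Prepare five permeabilised aliquots per time point. Give one DNase at about 0.12 U/µl, one RNases A and T1, one all three enzymes, and two just buffer. Hold them at 37°C for an hour. Leave one buffer tube unstained, and add 1 µM QUMA-1 and DAPI to the others.

Acquire everything at the same settings and verify DNA removal by the fall in DAPI. That fall will also spoil a DAPI-based infection gate, so identify infected cells in every tube with an independent marker, such as an antibody to a parasite protein. Put a little of each sample under a microscope as well, because your cytometer cannot distinguish nuclear from cytoplasmic light.

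Within each time point, use the medians to calculate:

Sensitive fraction = (buffer-only − digested)/(buffer-only − unstained).

Do this for each enzyme and regard the answers as approximate. Never apply a ring-stage fraction to schizonts. The DNA contribution looks substantial, but support for it is sparse and qualitative, so your own tubes must be the guide. Fluorescence persisting after combined digestion points to incomplete enzyme action or nonspecific dye binding.

Finally, replot the component that RNase removes and DNase spares as candidate RNA quadruplex signal, bearing in mind that it does not measure folding in live cells. If you cannot run the digests, rewrite the draft to say that dye fluorescence increases, probably with considerable input from DNA, and drop the accumulation claim.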